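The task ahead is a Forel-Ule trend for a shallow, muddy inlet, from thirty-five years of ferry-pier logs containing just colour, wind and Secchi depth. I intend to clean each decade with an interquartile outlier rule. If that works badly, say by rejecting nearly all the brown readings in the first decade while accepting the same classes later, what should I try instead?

An outlier rule assumes that the majority were measured properly. But if most observers had a shortened scale, their readings would agree with each other, and the rare person with the whole scale would look wrong.

Those rejected browns might therefore be my best early data. Loosening the rule would restore them while leaving the rest too low, and I'd still get spurious browning.

I should find out which classes were in use. Forel (1-11) and Ule (12-21) are distinct sets, and older surveys may have relied on the first without comment. Going back to the unfiltered logs, I'll take Secchi depths of about 2 m or less and compare each year's share of classes 12 and above with that in evidently full-scale years. Next to none, where there ought to be plenty, probably means a cap. Scattered early browns could reflect occasional Ule use, so they won't establish adoption. I'll start the series where such classes turn up year after year, and omit the whole capped stretch, though no log mentions new equipment.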